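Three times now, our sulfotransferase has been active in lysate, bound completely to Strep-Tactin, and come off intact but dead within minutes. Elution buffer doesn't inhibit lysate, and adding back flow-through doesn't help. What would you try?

My best bet is that washing removes a stabilising ligand, most likely PAP or PAPS, and the empty enzyme unfolds irreversibly. Adding flow-through afterwards would then be too late. Split one lysate into small, fast, cold batch purifications, with each additive present throughout washing and elution.

1. Try 20 to 100 µM PAPS first. PAP is cheaper but inhibits strongly, so it needs diluting out or outcompeting in the assay.
2. Test for oxidation with 1 to 2 mM DTT, unless yours is a Golgi enzyme that needs its disulfides.
3. Test for aggregation or surface losses with 10% glycerol, 150 mM NaCl and 0.01% Tween 20, collecting into low-binding tubes containing BSA at 0.1 mg/mL final.

Include an untreated control and one with everything, then assay immediately and after 10 and 60 minutes.

Assay the washed beads too, since a fragile enzyme can sometimes work while bound yet die on release. To see whether yours does, compare suspended beads with eluate at matched protein amounts, using empty-vector beads as a blank. Active beads place the loss at elution, so you could skip that step and use them directly, though they are poorly suited to measuring kinetic constants. Prepare them fresh, as bound enzyme may also fade at 4 °C.

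If nothing helps, wash and elute in buffer made with a 3 kDa filtrate of empty-vector lysate. Protection points to a small molecule or metal. Otherwise, suspect a partner protein lost in the washes, identify it by mass spectrometry of briefly rinsed beads, and coexpress it. Meanwhile, lysate with an empty-vector control will serve for substrate screening.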